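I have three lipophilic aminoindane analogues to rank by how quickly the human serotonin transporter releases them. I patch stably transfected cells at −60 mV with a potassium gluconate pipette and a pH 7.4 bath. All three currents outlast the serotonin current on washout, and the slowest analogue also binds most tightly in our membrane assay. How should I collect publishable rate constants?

Your ranking may reflect how much amine each cell stores. The neutral bases cross the membrane, then seep out during washout and restart transport. Tight equilibrium binding cannot exclude this, and your pipette solution does not prevent it.

First, move all recordings, including serotonin, to a bath buffered at pH 5.5 with 10 mM MES. Keep the pipette at pH 7.2. Confirm that serotonin's Km changes little, and determine each analogue's Km with 5-second applications.

Next, apply five to ten times Km and jump straight into 100 µM cocaine at pH 5.5, completing the exchange within 100 ms. This is essential because enough amine can enter even in acid to rebind during a buffer wash. Fit single exponentials, then repeat at tenfold higher substrate to look for residual permeation.

All three may now match serotonin at roughly 3 s⁻¹. In that case the transporter's return step limits decay, and you cannot rank their release. Other labs have had mixed results, so test each analogue with and without cocaine before generalizing.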